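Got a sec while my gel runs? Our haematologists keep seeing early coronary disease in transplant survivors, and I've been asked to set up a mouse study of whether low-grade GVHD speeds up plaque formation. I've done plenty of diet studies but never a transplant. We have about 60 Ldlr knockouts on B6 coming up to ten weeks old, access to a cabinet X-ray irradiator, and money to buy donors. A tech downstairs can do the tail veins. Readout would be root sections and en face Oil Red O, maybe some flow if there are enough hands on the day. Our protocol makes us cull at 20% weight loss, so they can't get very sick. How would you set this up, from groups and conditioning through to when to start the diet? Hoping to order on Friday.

I'd use BALB/b donors (H-2b, not BALB/c), whose minor antigen mismatch with B6 usually gives mild GVHD. Check availability before Friday.

Pilot 12 mice for four to six weeks at 1, 3 and 10 million splenic T cells, choosing the dose giving mild clinical or histological GVHD with under 10% sustained weight loss. Then run four groups, balanced for sex, with sex-matched donors:

- BALB/b marrow with and without BALB/b T cells (16 each) is your main test of GVHD.
- B6 marrow with and without B6 T cells (8 each) checks that any T cell effect needs a mismatch.

Compare within each donor, because marrow from atherosclerosis-resistant BALB strains may reduce plaque enough to mask harm from GVHD. This may not hold everywhere, so check by comparing your two marrow-only groups.

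For both pilot and study:

- Give about 10 Gy in two equal doses, four hours apart. Confirm dosimetry and filtration, since cabinets differ.
- Inject 5 million T-cell-depleted marrow cells, plus any T cells, within 24 hours. Budget one donor per four recipients, more for high T cell doses.
- Provide sterile cages, wet mash and vet-agreed antibiotic water. Weigh daily for three weeks, expecting an early radiation dip, and score GVHD twice weekly.
- At four weeks, check chimerism (Ly9.1 marks BALB/b lymphocytes) and start 8 to 12 weeks of Western diet.

Make root area your primary readout and measure plasma cholesterol, since GVHD can shift it. On Friday, order just the pilot donors.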